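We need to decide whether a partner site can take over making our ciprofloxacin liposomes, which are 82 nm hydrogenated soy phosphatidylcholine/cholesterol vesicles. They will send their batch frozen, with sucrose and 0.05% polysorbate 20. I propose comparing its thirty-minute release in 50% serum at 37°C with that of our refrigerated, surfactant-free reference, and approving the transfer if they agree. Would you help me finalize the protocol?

Treat both batches identically before judging the site. Freeze-thaw roughly halves early release, while polysorbate 20 added beforehand mainly contributes a burst, so your proposed readings could agree or differ because of handling alone.

Have both sites use 4:1 sucrose to lipid by weight and 0.05% polysorbate 20, then freeze once in liquid nitrogen. After thawing, measure the percentage free at zero (R0) and thirty minutes (R30). Approve the transfer only if the batches agree on both burst, R0, and rate, 100 × (R30 − R0)/(100 − R0).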